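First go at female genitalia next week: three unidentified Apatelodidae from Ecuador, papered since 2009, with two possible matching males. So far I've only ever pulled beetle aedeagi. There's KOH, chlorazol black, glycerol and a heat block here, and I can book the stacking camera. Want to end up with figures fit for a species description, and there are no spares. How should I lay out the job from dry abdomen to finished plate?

I'd do one female at a time, photograph everything unflattened in fluid, and mount nothing until the plate is finished. Practise first on three or four expendable moths of similar size, because the bursa tears far more easily than an aedeagus. Before any relaxing or KOH, photograph all five with their labels and take two legs from each for barcoding, your best way to match the sexes. At this age you may need short amplicons.

Remove the whole abdomen, since the bursa can reach far forward. Wet it with 70% ethanol, then heat it in 10% KOH at 60°C, checking at ten minutes and every five thereafter until it is soft and the contents have loosened, often 20 to 40 minutes. Overnight at room temperature also works, but is harder to watch. Rinse gently in water, then briefly in 5% acetic acid.

Before brushing or flushing, stack the retracted tip ventrally and dorsally. Mimallonid females can hold loose setae, apparently the male's, in pouches beside the ovipositor lobes, and extension can expel them. Yours may have nothing similar, so check by extending slowly under the microscope. Save anything shed, each side separately, and photograph again.

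Flush and descale in 20% ethanol with a soft brush, sparing the ovipositor lobes, and photograph the ostium in place. Open the abdomen along one side and locate the bursa before separating segments 6 and 7, which protects the ostial plates. Ease the genitalia out, keeping the origin of the ductus seminalis. If the bursa is full, photograph it, nick it away from any signum and flush it, saving the contents. Stain in weak chlorazol black in 70% ethanol for ten seconds at a time, as overstaining is hard to reverse.

Move through 25% and 50% glycerol to pure, about 20 minutes each, to limit collapse. Stack under a supported coverslip with diffuse light, taking whole ventral and lateral views plus details of the sterigma, lobes and any signum. Check the stacks for artefacts, then assemble with matching orientation and scale bars at the journal's size, usually at 300 to 600 dpi.

Store each with its pelt in a labelled glycerol microvial, or dehydrate and mount in Euparal if the museum prefers slides. Allow half a day per female, and dissect the males too, since most published comparisons rely on them. Do them first, with separate dishes and tools, photographing any loose setae for comparison.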